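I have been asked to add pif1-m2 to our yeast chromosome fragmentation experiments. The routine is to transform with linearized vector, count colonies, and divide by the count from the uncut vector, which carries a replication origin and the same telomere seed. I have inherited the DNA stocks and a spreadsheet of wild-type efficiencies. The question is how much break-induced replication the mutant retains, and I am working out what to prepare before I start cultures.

My denominator has to measure competence equally well in both strains. The uncut vector looks safe because it needs no repair, yet a seed-bearing circle can give no colonies in pif1-m2. I cannot divide by zero, and a merely depressed count could hide the defect. Plating more is unlikely to rescue it.

So I need a CEN/ARS plasmid with our marker and no telomeric sequence. I will split each competent preparation between 100 ng of that and 100 ng of linear vector, with dilutions set by a pilot. After correcting each count for the fraction plated, I will divide linear-vector colonies by seed-free colonies.

That also rules out the spreadsheet as my baseline. If the new plasmid transforms better, every ratio drops, so I must rerun wild type alongside the mutant at least three times.

The evidence covers only one vector in S288C, and blaming the seed is an inference. I will include both circles in my pilot, plating all of the mutant's seed-bearing transformation, to see how ours behaves.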